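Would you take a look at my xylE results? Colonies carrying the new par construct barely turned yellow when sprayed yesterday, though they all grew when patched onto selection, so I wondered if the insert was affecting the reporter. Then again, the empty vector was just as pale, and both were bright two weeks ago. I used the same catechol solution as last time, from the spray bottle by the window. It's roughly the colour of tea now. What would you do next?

I'd make fresh catechol and spray again. Tea-coloured solution has oxidised, which light and air both encourage, and the empty vector going pale too points to the reagent rather than your insert.

Make 100 mM catechol in water, which is 110 mg in 10 mL. It should be essentially colourless, so if it is brown straight away, use a newer bottle of solid. Use a clean sprayer, wear gloves and spray in a fume hood, as catechol is toxic and easily inhaled as a mist. A light coating should turn positive colonies bright yellow within a few minutes.

Try it first on the empty vector, the par construct and a plasmid-free control. Your selective patch plates will do nicely for the first two if they haven't been sprayed. Avoid relying on yesterday's sprayed colonies, since catechol and its oxidation products can damage the cells and the enzyme. If both plasmid strains turn yellow, carry on, but discard yesterday's colour scores and replate if you need those counts. The patching results still stand.

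If both stay pale with fresh reagent, restreak from frozen stocks onto selection and test young colonies on the same medium and at the same temperature as two weeks ago, including inducer if your promoter needs it. Leave the lid off briefly, because the reaction needs oxygen. I would only suspect the insert if the empty vector comes back bright while the par construct stays pale. In that case, sequence the reporter and check whether it sits close to the partition site, where some ParB proteins can silence it.

For future runs, make the solution on the day or keep single-use aliquots wrapped in foil at minus 20 °C, and test a drop on a known positive before spraying the whole stack.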